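Avoiding N-alkylation when deprotecting Boc-amino phosphonates with TMSBr

When bromotrimethylsilane (TMSBr) removes the ethyl esters and Boc group of an N-Boc piperidinyl diethyl phosphonate in one pot, expect unwanted N-alkylation. Add 3-mercaptopropyl silica and triethylamine together to avoid it. Both the problem and the improvement rest on bench experience, and the amount of by-product is not established.

Ethyl bromide released by ester cleavage is the likely alkylating agent, but this has not been shown directly, and the role of each additive is unknown. Incomplete cleavage can mimic alkylation, because the monoethyl ester and the N-ethyl product are both 28 mass units heavier than the target.

The following conditions are workable at about 0.1 mmol. Start with triethylamine in excess over TMSBr, as written.

1. Combine the substrate with 3.5 equivalents of 3-mercaptopropyl silica. At a loading of 1.2 mmol/g, this is about 290 mg per 0.1 mmol of substrate. Dry them together under high vacuum for at least 30 minutes.
2. Add enough dry acetonitrile to stir the slurry, then 6.0 equivalents of triethylamine. Stir for 5 minutes at room temperature.
3. Cool to 0 °C and add 5.0 equivalents of TMSBr in acetonitrile dropwise.
4. Stir at room temperature for 12–48 hours, until both esters and the Boc group are gone.
5. Work up to suit your product. One option to try is to filter off the silica, evaporate, hydrolyze the silyl esters in aqueous methanol and desalt by reversed-phase chromatography. Leftover triethylammonium salts give their own N-ethyl signals in NMR.
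6. For better water solubility, form the hydrochloride with 0.1 M aqueous HCl and freeze-dry.

Allow spare substrate, since yields vary widely even with the additives and can fall to about a fifth for unknown reasons.

The method is known to work for piperidin-2-yl diethyl phosphonates bearing sulfur-heterocycle amides. Whether the problem or the remedy extends to primary amines or methyl esters is not established, nor is whether either additive works alone. Plain TMSBr remains appropriate when the product has no amine or other group at risk of alkylation.

Deprotect a few milligrams with and without additives, quench, and look for the +28 peak by LC-MS. If the plain run lacks it, skip them. If only that run shows it, use them. If both do, desalt the additive-treated sample for proton NMR: for O-ethyl, increase time or TMSBr; for N-ethyl, try more thiol silica. Without testing, use both additives.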